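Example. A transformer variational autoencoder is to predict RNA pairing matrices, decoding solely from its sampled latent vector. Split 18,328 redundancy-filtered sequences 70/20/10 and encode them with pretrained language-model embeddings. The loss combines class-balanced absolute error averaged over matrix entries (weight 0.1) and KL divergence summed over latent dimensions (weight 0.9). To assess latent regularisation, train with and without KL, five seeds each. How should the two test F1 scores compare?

Let's follow what each step does to the information about an RNA. The embeddings supply it to the encoder, but the sampled latent vector is its only route to the decoder. Besides smoothing that latent space, the KL term charges for every nat passing through it.

Now we look at the innocent-looking averaging. Class-balanced absolute error, normalised in the usual way, is about 0.5 for an uninformed prediction. With a weight of 0.1, even perfect reconstruction saves only about 0.05. KL is summed, so each nat costs 0.9. The entire possible saving pays for roughly 0.06 nats, whereas specifying a structure takes many nats. The cheapest solution is for the encoder to return the prior for every sequence, leaving the decoder with noise.

Could the result depend on these particular weights? It could, but a modest adjustment would not rescue it. If a useful code needs tens of nats, we are out by a factor of hundreds or more. The outcome here is therefore predictable, although it says little about properly scaled regularisation.

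Padding masks might also reveal sequence length, if the decoder receives them. That would permit a length-dependent average map, but would not identify a particular sequence's pairing partners.

We should expect much lower test F1 with KL, near a sequence-blind baseline across all five seeds, because the posterior collapses. Without KL, the model can shrink its sampling variance and pass structural information, so it should score clearly higher. We can confirm collapse by finding KL near zero and F1 unchanged when latents are shuffled between sequences. To assess useful regularisation, we should sum the reconstruction error or lower the KL weight by several orders of magnitude, tuning on the validation set with warm-up or free bits.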